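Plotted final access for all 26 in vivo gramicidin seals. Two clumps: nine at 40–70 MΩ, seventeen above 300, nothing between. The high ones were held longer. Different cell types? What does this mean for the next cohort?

I wouldn't read this as two neuronal types. More likely, nine seals gave you access to a cell and seventeen were never going to, because the tip was on a process, glia or debris, or was partly obstructed. The high ones were presumably held longer because you were waiting for them, and more waiting is unlikely to help. With warm, fresh, concentrated gramicidin, superficial cortical neurons tend to open within about ten minutes of sealing or not at all.

Plot access against time from sealing for all 26. A smooth fall to 40–70 MΩ is what good perforation looks like, even if it takes only a few minutes. A sudden step suggests rupture, the other main explanation for such a clean gap, so check the nine before trusting their chloride data. With a high-chloride internal, a GABA reversal near 0 mV gives it away.

Then look for spikes and synaptic or network activity in the seventeen. If these are mostly absent, suspect what you sealed on, and be pickier about contact, looking for a reproducible resistance rise with heartbeat pulsation. If they are clearly neurons, sort by day, solution age and pipette resistance. Failures clustered by day or late in a session point to the gramicidin, while failures with finer tips point to patch size. Depth is worth a look too, but you can't fairly compare cell properties through 300 MΩ.

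For the next cohort, use 4–6 MΩ pipettes, minimal clean tip fill and 80 µg/mL gramicidin, vortexed and sonicated into 37 °C internal just before recording and replaced at least every two hours. I'd abandon anything still above 100 MΩ at ten minutes. That cutoff is a rule of thumb, and weaker solution, a clean tip fill or other cell types may need longer, so check it against when your nine opened and the two sets of curves separate. Fix your inclusion criteria beforehand, such as access below 100 MΩ with no abrupt drop.

Budget on about three seals per usable cell, or more if some of the nine ruptured, and expect the gain to come from more attempts per mouse. If yield remains limiting, two-photon targeting with Alexa dye in the pipette lets you choose somata and see ruptures directly.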